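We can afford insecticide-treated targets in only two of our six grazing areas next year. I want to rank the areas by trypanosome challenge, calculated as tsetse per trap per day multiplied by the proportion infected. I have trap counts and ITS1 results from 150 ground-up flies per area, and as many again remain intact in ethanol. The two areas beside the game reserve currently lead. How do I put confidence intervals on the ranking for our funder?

Re-estimate the proportion infected from the heads of your spare flies before ranking anything. Your present figures include parasites that were merely swallowed, whose DNA reportedly stays detectable for up to eight days in an abdomen but just one day in a head.

Residue contributes roughly q × w / f, where q is the fraction of meals containing parasites, w is the detection window and f is the feeding interval. With 5% of meals infected and feeding every three days, that is up to about 13% of abdomens and 2% of heads. Because q varies with local hosts, residue could reorder your areas.

Remove each head and proboscis with a new blade, purify its DNA and repeat the ITS1 PCR. This covers T. vivax, T. congolense and, despite its rarity in dissected glands, T. brucei. The extract also serves for Sodalis testing. Recalculate challenge, then bootstrap traps with their flies within areas to see how often each area makes the top two.

Tell the funder that head positivity is a proxy and does not establish transmissibility. The windows are provisional, and testing some paired abdomens will show how much tissue choice matters locally.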